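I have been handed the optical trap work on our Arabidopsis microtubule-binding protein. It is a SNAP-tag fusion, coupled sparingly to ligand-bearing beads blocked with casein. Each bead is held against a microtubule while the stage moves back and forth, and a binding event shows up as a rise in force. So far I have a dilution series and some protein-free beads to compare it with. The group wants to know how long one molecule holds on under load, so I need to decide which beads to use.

Most people would score every bead that grabs the microtubule, then dilute until a tenth do. But covalent chemistry doesn't guarantee that all my protein is covalently held. Some beads may bind just once, probably because load strips an adsorbed molecule off the casein. They would inflate my active fraction and could shorten my lifetimes. Protein-free beads cannot show this.

I therefore need beads without ligand, blocked, incubated with the whole fusion, washed and assayed like the rest. The evidence for this artifact is qualitative and comes from one actin-binding protein, so I must measure it here.

I'll require two separate loaded events before calling a bead active, provided my protein survives pulling and rebinds promptly. If ligand-free beads pass, I'll wash harder or demand more events. Each bead gets about six average waiting times in contact, which misses under 2% of real molecules.

One-time binders stay in my denominator and are reported separately, but their lifetimes go. Then I'll dilute to about 10% active and take lifetimes from repeat binders that always release in one step.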